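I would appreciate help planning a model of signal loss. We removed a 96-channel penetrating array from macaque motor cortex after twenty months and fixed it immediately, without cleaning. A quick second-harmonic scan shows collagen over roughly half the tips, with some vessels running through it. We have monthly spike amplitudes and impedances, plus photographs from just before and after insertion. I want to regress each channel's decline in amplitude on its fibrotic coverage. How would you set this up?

Your predictor needs checking first. Normal pia contains fibrillar collagen and can be dragged over the tips during extraction. Scoring it as fibrosis would relate your signals to tissue that arrived after the last recording. Removing vessels from the images would leave the membrane counted and discard your best clue to its origin. Steps 3 and 4 matter most.

1. Keep the array uncleaned and acquire tiled stacks of the entire device. Use side views to locate tissue at the base, shanks, and tips.

2. Trace the vessel walls as seen looking toward the tips.

3. Use the post-insertion photograph to position the electrode grid on the pre-insertion one. Mirror your tracing and overlay it. Where the paths coincide, you have original pia. The evidence behind this test is slim, so verify that translated and rotated overlays agree less well. If the vessels prove untraceable, report collagen-rich adherent tissue whose origin and position in vivo are undetermined.

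4. Examine the channels within the matched area. Large spikes suggest that their tips were in cortex and the pia moved at extraction. Check the last months especially, because meningeal growth can gradually raise an array. Poor recordings leave both displacement and failed penetration possible.

5. Search separately for new growth, since a match does not exclude scar. Your prompt fixation allows a nuclear stain. Highly cellular, collagenous tissue that extends from the base along the shanks and lacks clear vessels suggests fibrosis, though it is not proof.

6. Tabulate adherent tissue coverage for each electrode, labelled pial, probably fibrotic, or unresolved.

7. Fit your regression with pial tissue excluded from the fibrosis score, once with the unresolved electrodes and once without. If the conclusion changes, report that. If hardly any probable fibrosis remains, this array cannot tell you much about its effect on signal loss.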